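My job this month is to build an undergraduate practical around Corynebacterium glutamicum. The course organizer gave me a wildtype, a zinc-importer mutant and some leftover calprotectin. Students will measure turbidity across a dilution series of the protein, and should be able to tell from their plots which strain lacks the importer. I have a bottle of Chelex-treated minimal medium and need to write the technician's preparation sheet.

For the plots to separate, wildtype must keep growing where the mutant cannot. Simply omitting trace metals could spoil that, because calprotectin would deprive both strains of manganese as well. My sheet will specify the usual nutrients, manganese at 25 µM final, and no zinc for the entire class series. I will cap calprotectin at 400 µg/mL, leaving about 8 µM manganese beyond its capacity. This approach has had uneven success across labs, so I will rehearse it, checking manganese tolerance, separation of the strains and recovery with zinc.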